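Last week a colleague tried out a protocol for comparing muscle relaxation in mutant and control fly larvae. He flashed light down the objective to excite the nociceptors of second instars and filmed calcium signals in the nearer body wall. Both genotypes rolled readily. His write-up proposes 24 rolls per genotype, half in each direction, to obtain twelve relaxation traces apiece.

This design will probably deliver only four or five relaxing views per genotype. Animals roll toward the stimulated nociceptors, so some 80% of rolls, whether clockwise or counterclockwise, present muscles contracting into the bend. He should either raise the target to about 72 rolls per genotype or stimulate the downstream Goro command neurons, which can make both phases accessible. Only relaxing views belong in his comparison. The percentage is tentative and could differ in mutants, so he should classify his existing movies by phase before scaling up.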